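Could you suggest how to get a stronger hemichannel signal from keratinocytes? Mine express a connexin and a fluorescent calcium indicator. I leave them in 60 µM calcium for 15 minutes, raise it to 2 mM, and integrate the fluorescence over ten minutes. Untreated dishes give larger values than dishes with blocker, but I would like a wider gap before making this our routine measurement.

Most people would first cut the starting calcium, since that opens more hemichannels. Here it can backfire. Your integral probably depends mainly on the slow wave following the initial spike, and dropping to 20 µM can abolish that wave, perhaps by draining internal stores. Stay at 60 µM and confirm that untreated traces crest again around 2–3 minutes. The cutoff is poorly established across lines, so test neighboring concentrations with and without blocker. Switch only if the wave survives and the gap between the groups widens.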